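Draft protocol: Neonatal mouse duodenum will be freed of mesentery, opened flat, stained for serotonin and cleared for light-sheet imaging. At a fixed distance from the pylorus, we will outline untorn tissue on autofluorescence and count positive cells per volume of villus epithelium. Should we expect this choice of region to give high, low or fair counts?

Comments: Antibody access is the familiar concern, but opening the gut exposes the villi directly.

Layered samples can also separate unnoticed during processing, much as ionic liquid can lift a carbon film and leave droplets on the wrong surface. Here the outer muscle may well peel, removing the myenteric plexus and lowering any total of nerve signal across the wall. However, both your counted cells and your reference volume lie in the villi, on the opposite face. Neither includes muscle or incoming nerve bundles, so expect fair counts for that position.

1. Take the fixed position as drafted.
2. Outline the villus epithelium, avoiding visible tears.
3. Count positive cells and divide by the outlined volume.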